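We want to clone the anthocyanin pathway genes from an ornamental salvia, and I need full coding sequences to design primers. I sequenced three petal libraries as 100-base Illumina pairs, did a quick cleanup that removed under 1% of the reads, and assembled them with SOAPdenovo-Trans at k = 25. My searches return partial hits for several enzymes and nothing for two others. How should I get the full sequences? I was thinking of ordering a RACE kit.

Rebuild the assembly before ordering anything, because those sequences may already be in your reads. Barely trimmed input can leave SOAPdenovo-Trans at k = 25 with around half the conserved genes it could recover, and far fewer complete open reading frames.

Return to the raw files and run Rcorrector. Next, use Trimmomatic to clip adapters and apply SLIDINGWINDOW:4:15 followed by MINLEN:30. Discarding close to a quarter of the data is an acceptable price. Assemble the survivors at k = 25, at k = 21 and with multiple k-mers.

Make a Trinity assembly as well, using corrected but lightly trimmed reads, which usually serve that program slightly better. Trinity is the safer default, but the latter two SOAPdenovo-Trans settings can be at least as complete.

The gain is uncertain for any new species, so compare everything with your original on BUSCO recovery, complete open reading frames and reads mapping back. Repeat your enzyme searches in the best assembly, confirm read support along each candidate, and design primers from those. Reserve RACE for transcripts that remain partial.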